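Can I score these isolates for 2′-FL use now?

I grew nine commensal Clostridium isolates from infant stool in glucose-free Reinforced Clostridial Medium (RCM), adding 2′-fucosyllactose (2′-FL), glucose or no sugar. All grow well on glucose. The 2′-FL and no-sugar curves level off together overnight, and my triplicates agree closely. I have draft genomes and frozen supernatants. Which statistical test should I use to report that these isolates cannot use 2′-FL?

Best answer: Every one of your negatives comes from RCM. Clostridia that gain nothing from 2′-FL there can consume it in yeast-Casitone medium, so for now your isolates are "undetermined". Replicates share any bias from the medium, and glucose controls do not test the extra enzymes or transporters that 2′-FL requires. Steps 1 and 3 below matter most.

1. Run RCM alongside yeast-Casitone medium, which is YCFA without fatty acids. It typically contains 10 g/L Casitone and 2.5 g/L yeast extract, plus bicarbonate, cysteine, salts, haemin and vitamins. Use 1% 2′-FL. Give each medium no-sugar, glucose and uninoculated controls, and include a known user.

2. Follow growth for 48 hours to allow for lags. Within each medium, subtract the area under the no-sugar curve from the area with 2′-FL, and judge the difference against replicate variation.

3. Measure residual sugar, however negative the curves look. Run supernatants on thin-layer chromatography beside uninoculated medium and standards of 2′-FL, lactose and fucose. If both products accumulate as 2′-FL disappears, you have shown only cleavage. Fucose alone is compatible with use of the lactose portion.

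4. Compare acetate and butyrate with the no-sugar control to confirm fermentation.

5. Search the remaining negatives for an intact GH95 fucosidase gene. Before trying further media, check for both a secretion signal peptide and a fucosyllactose transporter, including its binding protein. GH95 points to a medium problem mainly when at least one is present.

Score each isolate separately. Call it a user if substrate loss accompanies extra growth or fermentation in either medium, stating the medium and extent. Write "use not detected", with the conditions, if the sugar stays intact in both while your known user consumes it.

The evidence for this effect is limited to one species and its cause is unknown, so your isolates may still prove negative.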